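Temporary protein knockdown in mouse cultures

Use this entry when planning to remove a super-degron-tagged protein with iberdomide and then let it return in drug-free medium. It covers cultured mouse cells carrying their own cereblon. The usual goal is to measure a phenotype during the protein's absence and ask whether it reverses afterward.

1. Make 10 nM the first candidate. Stable, C-terminally tagged EGFP is lost almost as rapidly as at 1 μM and recovers lastingly to about 70%. Following 0.1 or 1 μM, its recovery at 3 h gives way to another fall at 6 h.

2. Pilot each new target or line with vehicle, 10 nM and 1 μM for 6 h, because its washout behavior remains an open question.

3. Wash identically, then measure target and reference separately at 0, 3, 6 and 24 h. An early reading alone misses relapse.

4. Adjust if necessary, though titration is not known to help. Try 1 and 3 nM if 10 nM relapses. Follow 30 and 100 nM through washout if only 1 μM depletes enough.

5. Try humanized cereblon if neither dose depletes, since some targets need it.

6. Choose by depth of depletion when both doses deplete and allow lasting recovery. When only 10 nM gives lasting recovery and it removes enough protein, use 10 nM.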